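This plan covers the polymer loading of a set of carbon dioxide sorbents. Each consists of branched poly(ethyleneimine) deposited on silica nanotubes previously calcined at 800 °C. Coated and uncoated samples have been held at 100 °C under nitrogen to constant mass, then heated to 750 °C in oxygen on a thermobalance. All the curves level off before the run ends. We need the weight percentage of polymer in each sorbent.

We will use ordinary blank-corrected mass loss. That approach can exaggerate loading on oxidized carbon nanotubes, which appear to burn together with a polyamine coating and therefore call for nitrogen analysis. Our tubes are silica and cannot burn, so the existing curves suffice.

Each loss, L, will be expressed as a percentage of dry mass, measured from the end of the drying hold to the final plateau. With the polymer fully burned away, its weight percentage is 100 × (L_coated − L_bare)/(100 − L_bare). We will report the mean and spread of replicate runs.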